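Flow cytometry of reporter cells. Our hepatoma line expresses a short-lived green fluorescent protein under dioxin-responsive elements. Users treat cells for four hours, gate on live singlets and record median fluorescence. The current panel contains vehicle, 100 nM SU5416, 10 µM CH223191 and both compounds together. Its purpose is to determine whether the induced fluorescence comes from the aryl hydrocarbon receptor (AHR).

Most people first look for the combination to return to baseline. Expect it near SU5416 alone, because this agonist largely escapes CH223191 despite the hundredfold excess.

1. Titrate antagonist against SU5416 and 1 nM TCDD separately, because blockade depends on the ligand. Reports are sparse and mixed, so verify resistance here.
2. Subtract matched reporter-free fluorescence, then calculate (combination − antagonist alone) / (agonist alone − vehicle) to quantify retention.
3. If retention is high, compare AHR-deficient and receptor-restored cells, because SU5416 still requires AHR.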